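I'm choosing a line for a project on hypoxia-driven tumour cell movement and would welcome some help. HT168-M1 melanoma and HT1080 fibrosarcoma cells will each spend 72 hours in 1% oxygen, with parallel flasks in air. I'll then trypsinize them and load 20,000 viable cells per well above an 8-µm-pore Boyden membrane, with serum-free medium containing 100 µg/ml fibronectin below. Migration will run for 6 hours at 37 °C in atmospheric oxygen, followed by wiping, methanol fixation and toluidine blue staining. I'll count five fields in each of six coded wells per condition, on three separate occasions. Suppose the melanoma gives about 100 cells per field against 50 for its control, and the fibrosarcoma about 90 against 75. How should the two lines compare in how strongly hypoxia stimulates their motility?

Your counts give a twofold increase for the melanoma, or 50 extra cells per field, against 1.2-fold, or 15 extra, for the fibrosarcoma. Two things could distort that comparison.

The first is reoxygenation. A shallow well equilibrates with air well within six hours, and HIF-1α decays within minutes once oxygen returns. However, the integrins, cytoskeletal regulators and other proteins accumulated over 72 hours generally last many hours to days, so much of the conditioned state should persist. Any oxidative burst should be strongest early, during harvesting. To reverse your ranking, it would have to supply most of the melanoma's gain over six hours while largely sparing the fibrosarcoma. That is possible, but less likely than a lasting effect of three days in hypoxia.

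The second is running out of cells, since HT1080 migrates quickly. Assuming a 33 mm² insert, you load roughly 600 cells per mm², or about 120 to 600 per field with 40× to 20× objectives. At the low end, depletion would matter, but it would compress the melanoma's 100 more than the fibrosarcoma's 90. With a shared ceiling of 120 and simple first-order crossing, the rate increases become roughly 3.3-fold and 1.4-fold, preserving the order. A reversal would need HT1080 to have its own ceiling very close to 90, which nothing here indicates. Six hours is also too short for division to explain a doubling.

I would therefore read the result as it stands: hypoxic pretreatment stimulates HT168-M1 considerably more, by about 100% against 20%, although HT1080 has the higher baseline. HT168-M1 is the better choice for your project. Describe the readout as migration towards fibronectin after hypoxic conditioning, and run the chamber at 1% oxygen if you later need to measure movement during hypoxia itself.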